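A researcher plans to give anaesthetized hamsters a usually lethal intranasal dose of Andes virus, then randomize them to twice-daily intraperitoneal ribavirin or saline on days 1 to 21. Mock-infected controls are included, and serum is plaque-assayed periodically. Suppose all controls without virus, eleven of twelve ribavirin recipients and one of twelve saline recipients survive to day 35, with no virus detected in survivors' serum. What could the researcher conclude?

The researcher could conclude that ribavirin, begun one day after exposure and given through day 21, strongly protects hamsters against lethal Andes virus disease under these conditions.

Survival was about 92% with ribavirin and 8% with saline. Even with twelve animals per group, that difference is very unlikely to be chance (Fisher's exact test gives roughly p = 0.0001). Randomizing after inoculation guards against systematic differences in the dose received, and the saline group shares the anaesthesia, handling and injections. Deaths in that group confirm that the challenge was lethal, while survival of the mock-infected controls indicates that the procedures themselves were tolerated.

The main question is whether the drug merely postponed death. Untreated hamsters typically succumb around two weeks after exposure, and these animals were followed for a further two weeks after their last dose. If a suppressed infection had resumed its course, illness or detectable virus in serum would be expected in at least some of them by then. Their survival with negative plaque assays therefore supports lasting protection and is consistent with suppression of viral replication.

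The serum result means that circulating infectious virus was below the detection limit at the times sampled, which is a narrower claim than clearance from every tissue. The finding supports ribavirin as early post-exposure prophylaxis in this model, while treatment begun after symptoms appear and efficacy in people are separate questions.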